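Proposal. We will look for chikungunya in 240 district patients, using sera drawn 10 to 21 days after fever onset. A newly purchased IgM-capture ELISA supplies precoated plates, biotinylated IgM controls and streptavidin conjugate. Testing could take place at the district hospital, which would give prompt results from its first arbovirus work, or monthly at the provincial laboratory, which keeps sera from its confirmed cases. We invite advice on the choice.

Review. The usual objection, sampling before IgM appears, is answered by your collection window.

I am more concerned that the controls make their signal without using all the components that a specimen needs. When a check bypasses part of a system, that part can stop working while the check goes on reporting success.

Biotinylated IgM is captured on the plate and binds streptavidin directly, even if the antigen or detection antibody is useless. With only the kit to go on, the district hospital could miss every case in apparently valid runs, and you would conclude that chikungunya was absent.

Choose the provincial laboratory, and write its stored sera into the protocol, because the change of address achieves nothing otherwise. Before using study samples, test each lot on 8 to 10 known sera covering negative, weak and strong results. Then include a negative serum and a dependable weak chikungunya IgM positive, confirmed independently of this kit, in every run. Please state that patient negatives will be accepted only when that serum reads positive, and that other runs will be repeated even if they satisfy the insert.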